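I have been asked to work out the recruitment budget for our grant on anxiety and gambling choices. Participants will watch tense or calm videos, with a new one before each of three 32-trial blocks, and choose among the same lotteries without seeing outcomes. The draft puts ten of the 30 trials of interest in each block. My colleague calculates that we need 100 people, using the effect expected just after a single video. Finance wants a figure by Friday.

I will recommend moving all 30 trials into the first block before we budget for 100 people. That calculation assumes the third video sways choices as much as the first. But people can report just as much anxiety each time while their choices respond less and less.

What would the draft cost us? The pooled effect relative to block 1 is R = Σ w_b × λ^(b−1), where w_b is block b's share of the key trials and λ is the fraction retained per block. With equal thirds, λ = 0.7 gives R = 0.73, and λ = 0.45 gives 0.55. Dividing 100 by R², I get roughly 190 to 330 participants. Reordering the trials is free.

Those retention values rest on thin evidence, so I should request pilot money too. I would counterbalance items over blocks in the pilot and plot the group difference in choices for each block, since anxiety ratings cannot answer this. If the difference holds steady, spreading is fine. Until then, my figure assumes the new order, with the first-block contrast preregistered as primary.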